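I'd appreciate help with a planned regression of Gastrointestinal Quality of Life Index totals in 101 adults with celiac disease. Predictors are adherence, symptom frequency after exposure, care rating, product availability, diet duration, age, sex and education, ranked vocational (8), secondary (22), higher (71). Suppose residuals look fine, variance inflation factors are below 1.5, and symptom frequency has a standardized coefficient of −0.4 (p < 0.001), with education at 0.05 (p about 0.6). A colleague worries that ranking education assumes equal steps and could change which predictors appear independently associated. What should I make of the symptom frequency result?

Ranking education does impose equal steps, and its small coefficient could conceal an uneven pattern. To alter the symptom result, however, that missed pattern must be strongly related to both quality of life and symptom frequency.

Suppose the eight vocational respondents sit half a standard deviation away from their fitted values. That represents roughly 2% of outcome variance, or a standardized effect near 0.14. Even a correlation of 0.3 between this pattern and symptom frequency would shift the symptom coefficient by only about 0.04. With a standard error of roughly 0.1, a shift near 0.2 would be needed to remove significance. Recoding could affect a borderline predictor, but is very unlikely to affect this one.

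The index itself also contains many symptom items, so part of the association probably reflects related content. That limits causal interpretation without invalidating the association.

The result stands: one standard deviation greater symptom frequency after exposure is associated with about 0.4 standard deviations lower gastrointestinal quality of life, adjusted for the other predictors. Refitting education as two indicator variables costs one degree of freedom and should answer the colleague while leaving the coefficient close to −0.4.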